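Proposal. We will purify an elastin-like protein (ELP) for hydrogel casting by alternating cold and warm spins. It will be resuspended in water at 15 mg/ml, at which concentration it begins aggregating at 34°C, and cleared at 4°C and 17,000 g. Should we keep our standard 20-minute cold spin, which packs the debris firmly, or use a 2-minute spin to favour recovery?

Review. The choice turns on whether any product can sediment during a step intended to remove only debris. Where a substance has begun to clump, extra time in the centrifuge costs material, probably because more small clumps reach the bottom. A hydrophobic ELP that starts aggregating near 4°C stays mostly in the supernatant, yet its loss can roughly double between 2 and 30 minutes. For such a protein I would shorten the spin before trying urea, which can put the transition out of reach.

Your protein, however, will be thirty degrees below its onset at the concentration you will use. It will be dissolved, and individual protein molecules barely sediment in minutes at this force. Keep the 20-minute spin, draw the supernatant off the firm pellet, and proceed to the warm step as usual.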